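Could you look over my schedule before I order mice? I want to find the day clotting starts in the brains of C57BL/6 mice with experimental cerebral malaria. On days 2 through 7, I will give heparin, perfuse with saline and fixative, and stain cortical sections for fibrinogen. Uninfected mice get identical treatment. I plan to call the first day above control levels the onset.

Your schedule will probably date onset late, possibly by days. The earliest coagula drift and dissolve, so flushing is likely to remove them, and heparin suppresses clotting. Identically treated controls cannot expose that loss.

Omit heparin and image living infected and control mice from day 2, using fluorescent fibrinogen and two-photon microscopy through thinned skull. Record for 15–45 minutes, counting moving aggregates separately from fixed plugs. Washout has not been tested directly, so perfuse and stain those brains afterwards to see what sections miss. Take onset from the recordings, sampling earlier if day 2 is positive.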